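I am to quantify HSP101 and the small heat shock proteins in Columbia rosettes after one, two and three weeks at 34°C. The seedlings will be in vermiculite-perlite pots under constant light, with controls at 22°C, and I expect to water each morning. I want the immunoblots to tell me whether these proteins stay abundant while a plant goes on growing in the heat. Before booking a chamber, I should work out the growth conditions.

My blots need growing rosettes, and morning watering may not deliver them. Weeks of growth above about 32°C take roughly 80% relative humidity or higher, going on practical experience rather than firm data. In ordinary air I could be sampling stalled plants and wrongly blaming temperature alone. If humidifying would monopolize a shared chamber, I'll first count new leaves on a few seedlings over three weeks at 34°C, under usual conditions, with sub-irrigation, and in humid air. Unless a cheaper option does equally well, I'll book the chamber at 80% or above.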